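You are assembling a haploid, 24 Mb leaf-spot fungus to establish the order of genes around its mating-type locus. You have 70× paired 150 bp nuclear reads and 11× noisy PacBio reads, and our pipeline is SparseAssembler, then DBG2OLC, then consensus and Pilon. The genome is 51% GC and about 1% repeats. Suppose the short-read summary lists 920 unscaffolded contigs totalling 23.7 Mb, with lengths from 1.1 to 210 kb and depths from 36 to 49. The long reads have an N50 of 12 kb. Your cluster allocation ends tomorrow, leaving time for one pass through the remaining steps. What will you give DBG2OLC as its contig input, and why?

Start with the totals. The 920 contigs cover 23.7 of the expected 24 Mb, and the missing 0.3 Mb is about what you would lose by breaking at 1% repeats. They average about 26 kb, and since the fungus is haploid, there are no alternative alleles to inflate that total.

The depths might make you pause, because you sequenced to 70× and see only 36 to 49. However, these are probably different measurements. A graph assembler usually counts k-mers, and a 150 bp read holds only 100 of them if k is 51. That turns 70× into about 47× before errors remove a few more, so I see no sign of lost data.

Now compare the contigs with each other. A collapsed two-copy repeat should sit near 85, mitochondrial sequence usually far higher, and error fragments or stray contaminants usually much lower. Your whole range spans less than a factor of 1.4, so a depth filter has nothing obvious to remove.

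Would dropping the short contigs help? DBG2OLC describes each long read by the contigs it matches, then finds overlaps between those descriptions. A 1.1 kb contig at ordinary depth is a useful landmark, and with only 11× long reads you want every landmark you can get. Discarding one could cost a join near the mating-type locus.

Scaffolding or gap filling first is also tempting, but it could introduce wrong joins that DBG2OLC would take on trust. Your contigs are unscaffolded, as the program expects, and reads with a 12 kb N50 should bridge most breaks better than short pairs could. Thin long-read coverage may leave some gaps, but editing the contigs would not supply the missing reads.

I would give DBG2OLC the SparseAssembler Contigs.txt file unchanged, with all 920 contigs, and run through consensus and Pilon today. I am quite confident in that input, though somewhat less sure that the locus will emerge in one piece. Before reporting gene order, check that individual long reads span the joins around it, which you can do after the allocation ends.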